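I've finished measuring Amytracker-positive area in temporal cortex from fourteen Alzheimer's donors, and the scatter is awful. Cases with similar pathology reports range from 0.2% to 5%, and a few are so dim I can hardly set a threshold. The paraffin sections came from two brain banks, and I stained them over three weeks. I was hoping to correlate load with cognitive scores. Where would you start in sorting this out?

I would start by plotting load and background intensity against brain bank and staining date. A 25-fold range can be real, since Braak stage and Thal phase describe distribution rather than local load, but the barely visible cases suggest a technical contribution.

If the dim cases cluster by bank, suspect tissue handling. Ask about time in formalin, section thickness, section age and any formic acid treatment for prion decontamination, which disrupts the fibril structure Amytracker binds. That would call for untreated blocks. If they cluster by date, suspect incomplete dewaxing, ageing diluted dye, fading or changed microscope settings.

The most useful experiment is to take adjacent sections from two dim and two bright cases, covering both banks. Restain one set together with Amytracker and stain the other with an amyloid beta antibody such as 4G8, using formic acid retrieval only on the antibody set. If the dim cases brighten, the staining run was responsible. If both stains show little, the load is probably low. Plentiful antibody staining with weak Amytracker points to mostly diffuse plaques or a processing effect, and dim cored plaques favour processing.

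Then restain all fourteen in one run, ideally three sections each, with fresh xylene and one dye dilution, typically 1:1000 for 30 minutes. Image at fixed, unsaturated settings, including an unstained section per case because lipofuscin can inflate the area. Working blind, outline grey matter from pia to white matter, exclude vascular amyloid and use one threshold rule relative to local background. Amytracker also labels tangles, so separate these by size and shape, checking against a tau stain. If the bank difference persists, use antibody load as your main measure.

For cognition, use a Spearman correlation with points marked by bank, and check that the tests and intervals before death are comparable. Treat it as exploratory: fourteen donors will reveal only a strong relationship, and plaque load usually tracks cognition less closely than tau, so adding AT8 is worthwhile.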